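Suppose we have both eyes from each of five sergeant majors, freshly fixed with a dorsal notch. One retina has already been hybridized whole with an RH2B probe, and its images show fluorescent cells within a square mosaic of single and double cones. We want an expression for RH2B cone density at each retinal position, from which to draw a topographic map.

Ordinarily we would divide labelled cells by area, but this assumes that every cone survives processing and labels.

Let P be the local density of double-cone pairs and m the number of RH2B members per pair. If only double cones express it, we want D = mP. After hybridization, a fraction s remains, a fraction e of those labels, and area shrinks to a fraction a. We therefore observe L = Dse/a.

Correcting for shrinkage removes a, and more sampling reduces noise, but both leave s and e. Because these vary across the retina, L can be low and peak in the wrong place.

Intact, well-labelled patches still reveal m, so score it against brightfield in every region. Measure P in the unhybridized fellow retina as pairs divided by frame area. If m is virtually always one, D = P, which we smooth and map.

Cell loss is an inferred cause, and s has no established value. Check L/D regionally, remembering that shrinkage can mask a deficit. The substitution requires an opsin that follows a recognizable cone type.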